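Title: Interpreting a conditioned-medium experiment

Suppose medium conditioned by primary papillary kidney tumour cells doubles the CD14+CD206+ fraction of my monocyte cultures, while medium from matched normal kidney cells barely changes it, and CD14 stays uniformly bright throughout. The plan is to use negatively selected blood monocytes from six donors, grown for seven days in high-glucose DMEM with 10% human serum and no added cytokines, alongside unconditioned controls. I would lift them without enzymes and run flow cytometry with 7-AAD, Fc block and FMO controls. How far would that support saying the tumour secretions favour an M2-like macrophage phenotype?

CD206 also appears on monocyte-derived dendritic cells, so it is worth asking whether they could account for the increase. Generating them normally takes GM-CSF plus IL-4, and they lose most of their CD14 as they differentiate. Seven days in human serum without added cytokines produces macrophages. The tumour medium could supply cytokines of its own, but a shift towards dendritic cells would show up as a CD14-dim population, and yours stay uniformly bright. They are therefore an implausible explanation for the doubling.

Your controls support the rest of the reading. Fc block, 7-AAD and FMOs guard against nonspecific staining, dead cells and misplaced gates, while the matched normal medium shows that conditioning by kidney cells is not enough in itself. Analyse the six donors as paired observations.

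If the increase is consistent across donors, it supports your statement well. You can say that soluble factors from the papillary tumour cultures favour an M2-like (CD14+CD206+) macrophage phenotype in vitro, doubling that fraction while normal kidney medium has little effect.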